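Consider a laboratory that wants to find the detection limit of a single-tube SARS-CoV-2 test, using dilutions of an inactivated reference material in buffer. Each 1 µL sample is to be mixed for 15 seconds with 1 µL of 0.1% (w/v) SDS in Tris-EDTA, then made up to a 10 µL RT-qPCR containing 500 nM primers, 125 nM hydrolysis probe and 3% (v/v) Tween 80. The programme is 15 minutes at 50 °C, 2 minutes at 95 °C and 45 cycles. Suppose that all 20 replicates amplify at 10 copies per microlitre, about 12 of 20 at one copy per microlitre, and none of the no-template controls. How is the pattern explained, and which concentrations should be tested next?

The detail that stands out is that SDS, a strong protein denaturant, goes into the reaction with no purification. One microlitre of 0.1% SDS in 10 µL gives 0.01%, which could inhibit an unprotected polymerase. Here, though, Tween 80 is present at 3%, roughly a 300-fold excess by mass, and it takes up SDS into mixed micelles, leaving very little free to attack the enzymes. The results agree with this. Every well contains the same amount of SDS, all of them amplify at ten copies, and the hit rate at one copy is about as high as sampling allows. Appreciable inhibition would have pushed that rate lower, so SDS is not needed to explain the negative wells.

The pattern is explained by Poisson sampling. A 1 µL aliquot at one copy per microlitre contains one copy only on average, and the probability that it contains none is e⁻¹, or about 37%. Even a perfect assay would therefore give about 63% positives, or 12 to 13 of 20. At ten copies per microlitre, only about one aliquot in 22,000 is empty, so 20 of 20 is expected. The clean no-template controls support reading the low-level positives as real detections.

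The detection limit, conventionally the lowest concentration detected in at least 95% of replicates, thus lies between one and ten copies per microlitre. For an assay that detects single copies, the expected hit rates at two, three, four and five copies per reaction are about 86%, 95%, 98% and 99%.

The laboratory should next test **2, 3, 4 and 5 copies per microlitre**, with at least 20 replicates each, keeping 1 and 10 as anchors and including no-template controls. It can then confirm the lowest level giving at least 19 of 20 positives, which will probably be about three to five copies per microlitre in buffer.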